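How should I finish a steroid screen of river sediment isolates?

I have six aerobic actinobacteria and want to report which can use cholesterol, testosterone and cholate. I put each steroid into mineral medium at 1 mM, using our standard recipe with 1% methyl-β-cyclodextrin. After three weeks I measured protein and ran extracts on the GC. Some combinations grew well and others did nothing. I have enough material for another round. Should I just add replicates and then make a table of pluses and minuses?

Spend that round on delivering the steroids differently. Replicating one recipe will also replicate its false negatives. Some strain–steroid pairs need cyclodextrin, some need tyloxapol, some accept either and some need neither. You cannot predict which from water solubility or from the strain's growth on another steroid.

1. Retest every negative pair with tyloxapol and with no carrier, so that each has met all three conditions. This step matters most. Include pairs for which the genome seems to lack the relevant gene cluster.

2. Before inoculating, check each strain's tolerance of both carriers on a known substrate. Reasonable starting levels are 0.05–0.5% tyloxapol or 0.5–1.5% methyl-β-cyclodextrin, with 0.5–1 mM steroid.

3. Match every condition with an inoculated flask lacking steroid and an uninoculated flask containing it. These reveal growth on the carrier and losses unrelated to the cells.

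4. Calculate net growth as protein with steroid minus protein without it. Extract whole cultures so that undissolved steroid is counted, and calculate the fraction removed as 1 − (steroid in culture ÷ steroid in uninoculated control). Inspect the traces for metabolites.

5. Give any remaining negatives an additional organic substrate that the strain grows on, again under all three conditions. Some removal needs both extra substrate and a carrier.

6. Report growth on steroid alone, complete removal without demonstrated growth, and transformation to accumulating metabolites separately, with the conditions beside each. Sole-carbon use requires net growth and removal together without extra substrate. One reproducibly positive condition is enough. Describe the rest as not detected under the conditions tried.

The evidence for carrier requirements comes from only a few actinobacteria on cholesterol or testosterone, so start with those steroids. It does not show such a need for cholate, and the mechanism is unsettled. Some of your negatives may well stand, since no carrier can replace a missing enzyme.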